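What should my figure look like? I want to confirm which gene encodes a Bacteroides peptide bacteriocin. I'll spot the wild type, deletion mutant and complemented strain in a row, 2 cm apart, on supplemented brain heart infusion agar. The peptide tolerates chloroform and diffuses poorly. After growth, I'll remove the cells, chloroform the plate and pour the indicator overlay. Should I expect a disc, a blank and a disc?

That prediction requires three undisturbed surface patches to keep their positions once a force acts on them. Things that sit still during setup often move under load, because their hold was never tested. Embryologists meet this when they tack fly tissue to its enclosing membrane with a laser. A tack placed too deep looks sound until the tissue tugs, then releases, probably because it bonded weakly.

On your plate, the tug comes from molten agar passing over peptide that hasn't soaked in. Your mutant sits between two potential sources, so it could appear active and persuade you that you deleted the wrong gene.

Expect clearing at the producing spots, quite possibly with crooked trails and separate patches some distance away. These peptides often give such patterns, apparently because the overlay carries them. The inhibition can be real without belonging to the strain beneath it, and nobody has established a spacing that prevents this.

Build the figure from separate plates, one per strain, plus one with no producer. Mark the footprints, pour consistently without swirling, and photograph each plate whole. If you have the right gene, inhibition should fall with deletion and return with complementation across repeats, though its outline may differ every time.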